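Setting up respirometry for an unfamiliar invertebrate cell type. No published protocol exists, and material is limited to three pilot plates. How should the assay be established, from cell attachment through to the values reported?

I'd use the first plate for cell density, the second for drug doses and the third to rehearse the final protocol. Settle attachment and medium beforehand with a few cells in ordinary wells. Compare uncoated plastic, poly-D-lysine and Cell-Tak, spinning at about 200 g for one minute without the brake. Match the medium to the animal's osmolality and pH, omit bicarbonate, and supply glucose or the appropriate sugar. Confirm three hours of viability at the animal's normal temperature, and check that the instrument can hold it.

On plate one, try four densities in twofold steps, in triplicate, with cell-free background wells. For a 96-well Seahorse, 25,000 to 200,000 small cells is a reasonable range. Choose a density where the rate scales with cell number, ideally above 20 pmol/min, and oxygen recovers between readings. Use the ports to try oligomycin at 0.5, 1.5 and 4 µM cumulatively, then rotenone with antimycin A at 1 µM each.

On plate two, titrate FCCP from about 0.25 to 8 µM by sequential injections across two sets of wells, with and without oligomycin, which can suppress the maximum. Use other wells to titrate rotenone and antimycin, alongside solvent controls. If substantial respiration remains, add about 1 mM salicylhydroxamic acid, because many invertebrates have an alternative oxidase.

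Run plate three with fixed settings on separate animals or independent pools, taking at least three readings per stage and more if responses are slow. Photograph wells before and after every run, since detachment mimics inhibition. If cells won't attach, use a small stirred oxygen chamber.

If the inhibitors lower the rate to a clear plateau, report basal and maximal respiration after subtracting that residual, and give it separately as inhibitor-resistant consumption. If they do nothing although FCCP works, check the stocks on mammalian cells. With working stocks, skip the subtraction, since the residual may still be mitochondrial, and report total rates and the fractional rise over each well's reading just before FCCP. Include ATP-linked respiration only if oligomycin gave a clear plateau, and leak only if the subtraction is also valid. Normalise to cell counts, show raw traces, state the temperature and medium, and treat animals or pools as the replicates.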